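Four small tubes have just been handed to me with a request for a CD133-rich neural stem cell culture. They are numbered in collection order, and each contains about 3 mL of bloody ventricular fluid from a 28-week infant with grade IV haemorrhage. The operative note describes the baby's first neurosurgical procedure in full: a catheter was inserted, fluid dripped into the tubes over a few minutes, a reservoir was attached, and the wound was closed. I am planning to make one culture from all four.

I will pool the four tubes and get their cells plated promptly. The numbering would matter if the surgeon had begun washing out the ventricles partway through collection. In that case I would reserve the culture for fluid obtained beforehand, because cells grown from lavage are much less often CD133-positive. This operation involved only drainage, however. Tube four contains the same undiluted cerebrospinal fluid as tube one, and leaving it out would just waste scarce material.

That gives me about 12 mL to centrifuge at 370 × g for 10 minutes. I will take up the pellet, red cells included, in our neural stem cell medium with EGF, FGF2, LIF and heparin, and seed it on Matrigel. The first medium change falls at 24–48 hours. When I split the culture, I will replate at 12,000 cells/cm².

Donors differ widely, so I still need the routine checks at passage 3. I will look for a substantial CD133-positive population, SOX2 and nestin in most cells, and an absence of CD45.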